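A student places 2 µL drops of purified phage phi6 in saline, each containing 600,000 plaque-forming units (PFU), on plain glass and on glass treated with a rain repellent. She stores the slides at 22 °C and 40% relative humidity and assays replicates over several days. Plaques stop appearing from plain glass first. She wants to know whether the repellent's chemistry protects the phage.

**1. How can such data arise without chemical protection?**

Drops spread on clean glass and bead on repellent. If they cover 12 and 2.5 mm², her deposits hold 50,000 and 240,000 PFU/mm². Denser deposits stay infectious longer, so geometry alone could produce a severalfold difference.

**2. How should she repeat the experiment?**

She should photograph drops beside a scale and calculate density as concentration × volume / wetted area. She should then put the same dose and volume over equal marked areas, checking that liquid neither retracts nor escapes. Failing that, she can set concentration = target density × footprint / drop volume, and report the unequal doses and drying times. Both surfaces also need a tenfold lower density.

**3. What would point to an effect beyond spreading?**

On a plot of log survival time against log density, the surfaces would separate at matched density. A shared curve would suggest that density explains her result. Drying speed may contribute too, so separation alone would not prove chemical protection.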